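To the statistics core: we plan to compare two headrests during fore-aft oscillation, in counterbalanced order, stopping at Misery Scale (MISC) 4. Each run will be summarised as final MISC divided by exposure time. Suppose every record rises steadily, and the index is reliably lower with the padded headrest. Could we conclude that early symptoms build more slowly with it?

Turning ranked scores into a rate calls for care, because one slope can conceal a long lull and a sudden climb. Motion sickness sometimes behaves that way, for unknown reasons: roughly a quarter of repeatedly exposed people retch or vomit within 30 seconds of mild nausea, at 6. An average rate would then suggest time that wasn't there.

That mistake requires an uneven trajectory, or extrapolation beyond the record. You are supposing steady rises, which this index summarises well, and your claim covers only the observed range. So yes, draw that conclusion and use the index as planned. Your runs already end before nausea, and nothing here depends on a margin beyond it.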